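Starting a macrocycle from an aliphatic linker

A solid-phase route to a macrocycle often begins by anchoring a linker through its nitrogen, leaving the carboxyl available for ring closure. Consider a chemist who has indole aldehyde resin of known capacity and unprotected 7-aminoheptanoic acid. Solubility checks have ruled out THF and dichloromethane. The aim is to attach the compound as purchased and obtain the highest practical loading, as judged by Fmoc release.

Form the imine in 3:2 acetic acid/methanol, dissolving 20 equivalents of linker in the acid first. Include 5 g of 3 Å molecular sieves per 150 mg of resin, and shake for 18 hours at 37 °C. Remove the sieves, then reduce with NaBH3CN, venting in a hood because hydrogen and HCN may be released. Although trimethyl orthoformate appears more compatible with acid, sieves give approximately three times the loading. This advantage is unexplained and only lightly documented; assaying a small batch made each way will test it for a given linker.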